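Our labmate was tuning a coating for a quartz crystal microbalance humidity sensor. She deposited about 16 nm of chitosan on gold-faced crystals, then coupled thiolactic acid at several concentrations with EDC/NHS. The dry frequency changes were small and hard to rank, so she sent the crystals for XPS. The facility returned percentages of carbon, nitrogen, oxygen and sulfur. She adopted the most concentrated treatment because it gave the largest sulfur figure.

Her choice is premature, and the most useful element is missing from the report. The electrode is gold, which abundant thiol may colonize at the expense of the adsorbed chitosan. Her sulfur could therefore mark stripped areas. Frequency alone cannot settle this, because added reagents and departing polymer offset each other.

She should request percentages that include Au 4f and measure dry thickness by ellipsometry beside a crystal exposed only to buffer. A thinner layer with more visible gold rules out that treatment. Gold-bound sulfur near 162 eV also rules it out, but this is a late sign, and its absence does not establish integrity.

Only the undamaged crystals should be ranked. Their total sulfur, multiplied by the proportion near 164 eV, gives the curve to use, and the right concentration is the lowest on its flat portion. That coating should then be rechecked after humidity cycling.

Because displacement is deduced from indirect signs, she should also exclude acid dissolution by holding the full mixture near pH 6.5, and run a crystal without EDC/NHS to see what thiol does alone.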